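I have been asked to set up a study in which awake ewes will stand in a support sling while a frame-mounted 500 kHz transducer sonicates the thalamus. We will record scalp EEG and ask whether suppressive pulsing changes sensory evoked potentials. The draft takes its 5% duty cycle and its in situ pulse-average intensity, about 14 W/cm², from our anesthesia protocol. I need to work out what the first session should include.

The borrowed intensity is what I need to deal with first. At 250 kHz, most awake, unrestrained ewes shake their heads or move suddenly at about this dose, low duty cycle notwithstanding. Here that would put muscle artifact into my EEG just when the beam is on, and could shift the target. A sling might simply make the disturbance harder to see.

My frequency and restraint both go beyond where the effect is known, so I will start from the method that works in unrestrained ewes and establish tolerance afresh. Once a ewe has settled in the sling, I will sonicate for around ten seconds with her head free enough to show a reaction. If she reacts, I will drop the intensity and repeat until she stays calm.

I will pencil in 5 W/cm², where most ewes settle at 250 kHz and motor suppression is still detectable. I cannot borrow that frequency's 0.256 skull factor, so I need one for 500 kHz. Session one will establish individual doses, and the EEG recordings will use them.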